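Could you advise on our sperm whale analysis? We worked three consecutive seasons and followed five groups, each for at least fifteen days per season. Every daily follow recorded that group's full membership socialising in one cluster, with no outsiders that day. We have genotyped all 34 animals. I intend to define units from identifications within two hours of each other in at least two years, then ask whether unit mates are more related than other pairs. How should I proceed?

Go ahead with your definition. Its weakness appears when permanent links pile up between sets of whales that spend substantial time apart, such as neighbours slowly becoming one unit. That calls for tracing association season by season before settling membership. Your follows, however, found the same complete groups by themselves every day in all three seasons, so there are no separate subsets for the rule to combine.

Start by applying it to the photographs alone, which should return your five groups. Check the genotypes for duplicate samples and unreliable markers, then estimate pairwise relatedness.

Take the mean for unit mates and subtract the mean for all remaining pairs. Reassign whales to units at random several thousand times, preserving unit sizes, and recalculate that difference each time. Your one-sided P value is the proportion of arrangements, counting the real one, with a difference at least as large as yours. Avoid an ordinary t-test, because each whale contributes to many pairs. Present both means so that readers can judge the size of the effect.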